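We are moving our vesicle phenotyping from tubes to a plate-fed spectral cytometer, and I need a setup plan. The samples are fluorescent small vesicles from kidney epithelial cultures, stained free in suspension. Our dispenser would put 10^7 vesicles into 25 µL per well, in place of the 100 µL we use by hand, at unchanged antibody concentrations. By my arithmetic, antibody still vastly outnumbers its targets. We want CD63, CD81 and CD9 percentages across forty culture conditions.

The percentage of vesicles scored positive can depend on incubation volume even when antibody is in great calculated excess. That dependence arises during staining, so a different detector does not remove it. Your fourfold reduction could cost about three quarters of the CD63 signal by percentage while CD81 and CD9 look perfect, and twice the antibody concentration may not bring it back.

Devote the first plate to one pooled sample. Give each antibody its own block, with 25 and 100 µL wells, concentrations of 2.5, 5, 10 and 20 µg/mL, and inputs of 2.5 × 10^6, 5 × 10^6 and 10^7 vesicles. Include isotypes at every concentration, since background can climb. Mix for 45 minutes in the dark at room temperature, remove unbound antibody, and compare percentages, because intensity can conceal the loss.

Program the least costly condition that gains nothing from more liquid, more antibody or fewer vesicles. If the dispenser requires 25 µL, try quartering the CD63 input and verify it against 100 µL. The effect is documented only narrowly, in melanoma vesicles, so let this plate determine your settings.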